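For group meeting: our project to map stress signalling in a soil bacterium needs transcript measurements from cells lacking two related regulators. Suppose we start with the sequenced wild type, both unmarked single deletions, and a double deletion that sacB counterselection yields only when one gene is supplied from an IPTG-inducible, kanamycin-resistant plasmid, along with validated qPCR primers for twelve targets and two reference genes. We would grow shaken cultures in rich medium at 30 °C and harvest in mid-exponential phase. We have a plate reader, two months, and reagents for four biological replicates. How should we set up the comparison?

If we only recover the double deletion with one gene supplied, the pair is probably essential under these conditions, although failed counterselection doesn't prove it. Before designing around that guess, we should ask what else would produce the same failure. Counterselection reports which recombinants we recovered on those plates, so lopsided recombination or slightly slower growth could make a viable double look impossible. Now that both deletions exist, we can test necessity directly by letting the plasmid go.

We'll freeze the strain, dilute independent cultures 1:1,000 daily without IPTG or kanamycin, and replica plate each passage for sensitive colonies. Because survivors could owe their health to suppressors, we'll sequence the earliest cured clones and their plasmid-bearing parent, which also verifies that neither gene remains.

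Provided they grow reasonably and show no sign of suppression, the experiment becomes four plasmid-free strains: wild type, each single and the double. We'll grow four biological replicates without additives, measure growth rates, and harvest at matched mid-exponential density for qPCR. Depletion, with its risk of leftover regulator, is our fallback if cured cells are very sick or suppressed, or if the double keeps a plasmid that wild type readily sheds.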